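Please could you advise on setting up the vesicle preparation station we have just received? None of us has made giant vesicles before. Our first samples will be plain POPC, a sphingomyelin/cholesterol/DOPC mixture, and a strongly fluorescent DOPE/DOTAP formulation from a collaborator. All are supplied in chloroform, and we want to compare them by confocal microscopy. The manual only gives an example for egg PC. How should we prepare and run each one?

Assuming this is an electroformation station with ITO slides, start with POPC, which behaves like egg PC. Spread 10 µL of 1 to 2 mg/mL lipid per slide, dry under vacuum for an hour, and grow in 200 mM sucrose at 10 Hz and 1 V RMS (2 mm gap) for two hours at room temperature.

Grow the sphingomyelin mixture likewise at 55 to 60 °C so it mixes fully, then cool slowly. Add about 0.2 mol% fluorescent lipid to both unlabeled stocks.

For DOPE/DOTAP, ask for the dye percentage first. With about 5 mol% aromatic dye, grow near 3 °C for three hours on plasma-cleaned slides, stepping up the voltage between runs. Room temperature gives almost no usable vesicles, probably because the dye promotes connections between bilayers. Lightly labeled mixtures may not need cooling. Keep PVA gel swelling as a fallback.

Image at room temperature in osmotically matched glucose on BSA-coated glass, using PLL-PEG and lower laser power for the bright cationic sample.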